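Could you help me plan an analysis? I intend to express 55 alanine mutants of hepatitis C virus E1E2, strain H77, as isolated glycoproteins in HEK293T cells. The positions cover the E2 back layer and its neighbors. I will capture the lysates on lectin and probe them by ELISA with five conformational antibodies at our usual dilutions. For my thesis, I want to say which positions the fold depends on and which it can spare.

Most people would start by calling every position dispensable if its mutant keeps binding. In this back layer, that misleads: ELISA flags far fewer mutants than flow cytometry of fixed, permeabilized cells, and most substitutions impair function. Nobody knows why the formats differ or which better reflects folding.

Titrate your antibodies against wild type into the linear range. Then pick about ten ELISA passes, including buried and conserved positions. Divide replicate transfections among ELISA at your usual dilutions, ELISA at linear-range dilutions, and flow cytometry using 4% paraformaldehyde and 0.1% saponin. Include wild-type, mock, misfolded and expression controls. Subtract mock, normalize to wild type and flag possible misfolding wherever all five antibodies fall below 50%.

If the calls match, continue with ELISA and spot-check the key mutants. If dilution reconciles them, switch to those dilutions. Otherwise, retest the region both ways and describe the conflicting mutants as format-dependent. Name the assay in each thesis claim, and call no disputed position dispensable without separate stability or functional evidence.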